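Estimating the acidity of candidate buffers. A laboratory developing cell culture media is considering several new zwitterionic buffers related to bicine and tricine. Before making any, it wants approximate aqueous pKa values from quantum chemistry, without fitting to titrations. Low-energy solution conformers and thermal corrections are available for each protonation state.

Computed pKa values come from placing each species in a dielectric cavity, which some electron density always escapes. For amino acids with UAKS cavities, IEF-PCM tends to predict high; D-PCM does better, provided that escaped charge is explicitly compensated. In Gaussian 09, specify `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Keep this moderate basis for every species, including water and hydronium. For proton donation to water, pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). The advantage is unproven for buffers, so first compare both models on bicine and tricine.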